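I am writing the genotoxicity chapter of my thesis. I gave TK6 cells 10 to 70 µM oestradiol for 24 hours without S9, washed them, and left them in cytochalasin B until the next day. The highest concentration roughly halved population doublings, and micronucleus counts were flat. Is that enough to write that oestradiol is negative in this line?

Not yet. A 24-hour treatment can miss oestradiol even at that toxicity, and recovery does not make up for it, possibly because stalled cells divide only after the hormone is gone. Repeat your range with a 48-hour exposure, wash, and give 4.5 µg/mL cytochalasin B for 23 hours. Run 4-hour and 23-hour exposures alongside, each with the same recovery and its own controls. Evidence for this timing is limited, so that comparison is your check. Write "negative without S9" only if all three are valid and show no increase.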